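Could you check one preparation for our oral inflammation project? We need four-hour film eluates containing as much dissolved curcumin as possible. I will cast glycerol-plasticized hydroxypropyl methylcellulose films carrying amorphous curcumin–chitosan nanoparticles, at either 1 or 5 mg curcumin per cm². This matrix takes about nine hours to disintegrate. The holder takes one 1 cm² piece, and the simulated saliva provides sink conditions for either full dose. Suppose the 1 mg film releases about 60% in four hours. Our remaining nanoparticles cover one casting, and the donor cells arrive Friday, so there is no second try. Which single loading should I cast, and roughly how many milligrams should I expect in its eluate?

Your 1 mg film would deliver about 0.6 mg, so the 5 mg film needs to release more than 12% to beat it. If the fraction released stayed constant, you would get 3 mg. That scaling, though, requires the curcumin to remain in the same physical state at both loadings.

Sink conditions rule out saturation of the saliva, but they do not describe the inside of the film. With disintegration taking nine hours, your particles will spend the whole collection in a swollen gel containing very little water. Amorphous curcumin can dissolve there to well above its crystalline solubility, faster than it diffuses out. It can then precipitate as crystals that redissolve very slowly. Hydroxypropyl methylcellulose inhibits this, but at five times the loading there is much less polymer per particle, and crowded particles aggregate more readily.

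The question is whether that would merely reduce the advantage or reverse it. If both films simply held their internal water at the amorphous solubility, the heavier one should still release somewhat more. If crystallization begins early, however, the crystals consume the remaining amorphous material and the concentration driving release collapses. Release of 10% or less, meaning at most 0.5 mg, then becomes plausible. Erosion would offer limited rescue, since much of the matrix remains at four hours and shed crystals are not yet dissolved curcumin.

The other concerns do little to separate your options. Curcumin degradation near neutral pH should take a broadly similar fraction from either eluate. Brittleness is unlikely to be decisive in a plasticized film, and both pieces expose the same area in your holder.

Cast the 1 mg/cm² film and expect about 0.6 mg of dissolved curcumin at four hours. The 5 mg film risks precipitating curcumin inside the slowly disintegrating gel and delivering no more, possibly less. I am only modestly confident in that ranking, since the precipitation is unproven, and the 0.6 mg rests on your assumed 60% release.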